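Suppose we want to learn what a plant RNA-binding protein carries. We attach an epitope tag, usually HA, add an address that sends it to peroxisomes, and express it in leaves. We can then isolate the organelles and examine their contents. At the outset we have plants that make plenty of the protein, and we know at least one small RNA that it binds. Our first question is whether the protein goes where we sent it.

Judge import by whether the known RNA accumulates in a targeting-dependent way, and load more peroxisomal protein to see the fusion than to see your marker.

Why not simply look for enrichment, as with a resident enzyme? Because a courier need not remain at the address. An HA-tagged protein can be abundant in total extract, deliver efficiently, and be almost invisible in the purified organelles. Antibodies against the protein itself can give faint bands as well, which argues against mere loss of the tag. Degradation and export are both possible, and neither is proven. Few proteins have been examined, so test each one.

Begin with two matched lines, one ending in an exposed targeting signal and one lacking it. Add an untagged version when you have a suitable antibody, and otherwise favor a small tag. Harvest about 20 grams of leaves per sample, keep them fresh and never frozen, and purify in parallel. Each preparation supplies both protein and RNA.

Put a marker such as hydroxypyruvate reductase on one blot and the fusion on another. Try increasing loads to find what the fusion needs, and tell your readers how the loads differed.

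Then ask three things of your biological replicates. Is the RNA in both total extracts? Is marker recovery comparable? Is the RNA in peroxisomes only when the signal is there? If all three answers are yes, a feeble protein band is no reason to abandon the line. If you see neither cargo nor fusion, you have not shown import, and you should suspect a hidden C-terminus.

To finish, immunoprecipitate the untargeted protein with the identical tag and compare RNAs. Peroxisomes may hold additional ones, probably because released cargo stays enclosed. Use immunoblotting or mass spectrometry to look for alternative carriers.

All this applies to small RNAs stable in peroxisomes, and works best for proteins acting in the cytoplasm. Binding strength and the proportion imported require other experiments.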